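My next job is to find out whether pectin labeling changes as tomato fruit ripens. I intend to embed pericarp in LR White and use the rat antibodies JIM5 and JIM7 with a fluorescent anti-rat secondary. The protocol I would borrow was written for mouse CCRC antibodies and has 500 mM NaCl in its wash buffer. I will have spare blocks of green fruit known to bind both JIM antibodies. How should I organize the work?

In Arabidopsis LR White sections, washing in 500 mM NaCl makes LM and JIM binding less consistent. Whether tomato behaves likewise is unsettled, but if it does, a poor slide could pass for ripening.

So I will begin with adjacent green-fruit sections, about three slides in the borrowed buffer and three at 100 mM NaCl for each antibody. For the latter, I will wash and dilute the secondary in 10 mM potassium phosphate, pH 7.2, containing 5.84 g/L NaCl. Lots, dilutions, times and exposure stay fixed, and each buffer gets a control without primary. Then I will repeat everything another day. If low salt gives stronger or steadier specific signal, I will adopt it. If both always work, I will keep the borrowed buffer.

My benchmate asks, "Can you count on the low-salt recipe, and what if it doesn't help?"

No. It gives usable JIM5 and JIM7 labeling in Arabidopsis, but even there I cannot say how much it improves consistency. If both buffers disappoint, I will check the primaries, secondary and tissue preparation, and hold the ripening series until green fruit labels reliably.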